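**Preparing targets for carryover assays**

Yeast can lose about nine tenths of its Pex7, a carrier that ferries proteins into peroxisomes, and still import them normally. With that much in reserve, a transport mutant can look healthy until carrier levels are lowered. In general, a defect can stay invisible while the machinery around it has slack.

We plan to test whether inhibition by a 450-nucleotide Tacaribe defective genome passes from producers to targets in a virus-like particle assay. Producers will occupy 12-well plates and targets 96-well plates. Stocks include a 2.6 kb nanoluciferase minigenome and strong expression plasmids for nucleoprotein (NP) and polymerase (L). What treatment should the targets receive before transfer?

This choice sets how much slack the reporting cells have, and so how much loss they can absorb unseen. NP and L correspond to Pex7, light to imported cargo, and interference to the transport defect. Overexpressing both proteins raises target signal but largely hides inhibition, even though less minigenome is packaged, so real carryover would be dismissed. Relief of competition is the probable explanation. Yeast's reserve is natural and must be engineered away, whereas ours need only be withheld.

1. Give the primary targets no plasmids.
2. Transfer supernatant at 72 hours and read 72 hours later.
3. Confirm that control signal clearly exceeds background from producers lacking L, and falls with supernatant dilution.
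4. Put part of each supernatant on targets given NP and L. Normalise each set to its own control without the defective genome. Masking should move only the supplemented ratio close to one.
5. If untransfected targets are too dim, scale helper doses to well area, titrate them, and repeat the dilution test before trusting a negative result.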